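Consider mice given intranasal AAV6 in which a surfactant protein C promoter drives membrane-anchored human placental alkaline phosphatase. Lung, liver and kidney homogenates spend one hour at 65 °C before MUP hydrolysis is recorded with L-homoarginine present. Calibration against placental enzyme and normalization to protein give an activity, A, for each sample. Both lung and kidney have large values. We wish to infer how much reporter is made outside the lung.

First measure A in identically handled kidneys from several vehicle-only mice. Reporter and native enzymes yield the same fluorescent product, so A(treated) = R + B, where R is reporter activity and B is surviving endogenous activity. Equating A with R assumes that heat and inhibitor eliminate B, yet in kidney B can stay large. Vehicle animals have R = 0, giving the estimate R = mean A(treated) − mean A(vehicle). Attach a confidence interval, because variation in B can mimic or obscure a small R. Presume background unless this difference is convincingly positive and staining or reporter mRNA corroborates it.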